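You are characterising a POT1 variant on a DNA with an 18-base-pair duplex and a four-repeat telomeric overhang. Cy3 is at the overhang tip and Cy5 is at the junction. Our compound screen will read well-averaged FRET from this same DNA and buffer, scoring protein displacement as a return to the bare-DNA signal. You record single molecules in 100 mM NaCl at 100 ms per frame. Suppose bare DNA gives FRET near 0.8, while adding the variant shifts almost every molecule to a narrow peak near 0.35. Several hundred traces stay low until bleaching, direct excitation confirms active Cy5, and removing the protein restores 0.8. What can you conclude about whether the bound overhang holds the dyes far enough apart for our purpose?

The signal falls from about 0.8 to 0.35 when the variant is added. In 100 mM NaCl, four telomeric repeats can fold into a quadruplex that brings the tip near the junction, so sodium helps create the high starting value. POT1 binding to the opened strand would naturally lower it. The screen uses the same DNA and buffer, so that starting point should carry over.

A dead acceptor could mimic extension, but direct excitation shows active Cy5. The protein stock could bring in a nuclease, but cutting the overhang would release Cy3, and removing the protein would not restore 0.8. That recovery also argues against lasting dye damage.

Cy3 is sensitive to its surroundings, and POT1 binding near the tip could brighten it or restrict its rotation. However, the acceptor-to-donor ratio changes from about 4 to 0.54, roughly sevenfold, which is more than I would expect from brightening alone. Some contribution is possible, so I would not convert 0.35 into nanometres. Any such effect should disappear when the protein leaves, and would therefore still report displacement.

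The camera averages over 100 ms, so a narrow peak could conceal much faster visits to compact shapes. That would matter for a claim that the overhang is held rigidly open. A plate reader averages over those motions too, however, and they are already included in the 0.35. Slower refolding or a sizeable unbound population is unlikely, because almost every molecule shifts and several hundred traces stay low until bleaching.

The move into wells changes the balance of protein and DNA. A few tethered molecules barely deplete the protein, whereas DNA in solution can, and plastic can adsorb some more. This affects the amount of protein needed, without undermining the contrast between the two states.

I am confident that the bound overhang keeps the dyes far enough apart, on average, for this screen, although the data establish neither a fixed distance nor a static conformation. I would proceed with this construct, including bare-DNA and protein-bound wells on the first plate to confirm the window at the screening concentrations.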